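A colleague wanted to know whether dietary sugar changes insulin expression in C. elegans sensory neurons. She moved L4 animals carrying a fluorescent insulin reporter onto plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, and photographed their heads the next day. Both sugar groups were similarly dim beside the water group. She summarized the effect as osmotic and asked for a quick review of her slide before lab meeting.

Both solutes on the slide are glucose, so no plate separates osmolarity from glucose chemistry. L-glucose escapes metabolism but remains a reducing sugar, and it can lower a neuronal insulin signal in its own right. The cause is therefore unresolved.

She should rerun all three conditions together with 40 mM sorbitol, a nonreducing osmolyte, and compare each glucose directly with it, using confidence intervals. The osmotic label is justified if sorbitol dims the neurons comparably. If sorbitol resembles water and both glucoses are clearly lower, the evidence favors glucose acting independently of its metabolism.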